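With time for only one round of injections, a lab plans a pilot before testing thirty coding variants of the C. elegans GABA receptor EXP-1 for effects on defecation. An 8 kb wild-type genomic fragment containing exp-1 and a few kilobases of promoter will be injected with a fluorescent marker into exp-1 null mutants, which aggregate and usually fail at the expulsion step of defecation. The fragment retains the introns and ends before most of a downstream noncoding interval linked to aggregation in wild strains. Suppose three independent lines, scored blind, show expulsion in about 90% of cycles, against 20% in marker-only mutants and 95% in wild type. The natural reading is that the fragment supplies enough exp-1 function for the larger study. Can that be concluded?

The pilot needs to show that this fragment restores expulsion well enough for damaging variants to be recognised against it. A sufficient fragment should bring independent lines close to wild type, and 90% against 95%, from a baseline of 20%, recovers about 93% of the deficit.

It is difficult to obtain that result without functional EXP-1. The marker-only animals account for the marker and injection, three independent lines make a fortunate array or background mutation implausible, and blind scoring addresses observer bias. Mosaic loss of an array would weaken rescue, so it cannot explain the improvement.

The omitted downstream interval deserves consideration, since it may regulate exp-1 in cells that influence aggregation, and the rescued animals might still aggregate. The proposed study, however, concerns defecation, which the pilot measures directly. If the missing sequence were indispensable for expulsion under these conditions, the fragment would not have rescued it. Nor is altered aggregation a convincing indirect explanation. Feeding and surroundings can affect cycle timing, but the score is the fraction of cycles ending in expulsion, and a change in social behaviour would not replace the receptor through which GABA excites the enteric muscles.

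The remaining issue is dosage. Injected arrays generally carry many copies, so the pilot does not show that one copy would suffice, and excess expression could compensate for a mildly impaired variant. This limits what a normal score will mean in the larger study. It does not undermine the fragment as a backbone for variants delivered in the same way, where a window of about 70 percentage points is available for detecting loss of function.

The conclusion is supported, and the lab should proceed to the thirty variants with this fragment. Variants that rescue should be described as functional for expulsion at the transgene dosage tested.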